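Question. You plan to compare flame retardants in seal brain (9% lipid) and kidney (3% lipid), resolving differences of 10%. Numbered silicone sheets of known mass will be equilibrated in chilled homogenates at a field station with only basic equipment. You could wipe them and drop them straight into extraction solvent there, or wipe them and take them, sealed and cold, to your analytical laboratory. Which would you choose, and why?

Model answer. Extraction yields a single total, which will be assigned wholly to one material. Such totals run high if something else contributes only in the real sample, where no blank can mimic it. Polyamine coatings on carbon nanotubes can be overestimated in this way when measured by burning: coated tubes probably burn too, although the bare tubes of the control survive.

An exposed sheet likewise holds more than silicone. It absorbs lipid, whose flame retardants join the extract and exaggerate the polymer concentration. Unequal absorption could create or hide a small organ difference, and solvent destroys the evidence by stripping the lipid out.

I would take the sheets back. Uptake is specific to the tissue and does not follow its lipid content. The sparse evidence suggests about 0.3% of sheet mass in brain and twice that in the leaner kidney, so neither a shared factor nor one scaled to fat will do.

Before extraction, I would rinse each sheet briefly with water, dry it and find its fractional gain, f, on a microbalance. Its concentration is then A/[m(1 + Kf)], with A the blank-corrected amount, m the starting mass and K the lipid/silicone partition coefficient, about 23 failing a compound-specific value.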